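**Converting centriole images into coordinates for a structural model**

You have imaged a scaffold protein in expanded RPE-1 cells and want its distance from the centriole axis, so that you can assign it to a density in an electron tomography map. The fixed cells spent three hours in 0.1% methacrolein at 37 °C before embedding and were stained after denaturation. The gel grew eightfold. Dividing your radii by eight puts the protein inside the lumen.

Hold off on the assignment. Hours of methacrolein anchoring restrict centrioles to roughly fivefold expansion in an eightfold gel, so your radii could be about 40% too small. A wall protein could appear luminal.

Prepare fresh cells, anchoring for only 7–10 minutes at the same concentration and temperature, and wash promptly in PBS before gelation. Measure about 20 end-on tubulin rings and divide their mean diameter by an independently established native value. Fit the map once that ratio matches the gel factor. The timing evidence is limited, so keep this check.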